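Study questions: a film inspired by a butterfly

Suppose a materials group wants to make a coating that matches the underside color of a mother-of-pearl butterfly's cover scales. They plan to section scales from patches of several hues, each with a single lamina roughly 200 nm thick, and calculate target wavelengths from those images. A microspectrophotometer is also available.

**1. Why might the calculated targets be wrong?**

An ideal film based on sections can predict wavelengths that are too short. In Junonia and Precis cover scales, the gap can be around 60 nm, and spectral fits then exceed sectioned thickness by around 20 nm. Findings vary between labs, so the group must look for the effect in this species on its own equipment.

**2. How should they look for it?**

They should confirm both instruments against a reference film, then record underside spectra from each sectioned patch. They should compare mean peaks and troughs with a film modeled in air at index 1.56, averaged over thickness and illumination angle. This can expose a shift, but cannot say whether scale optics or biased inputs produce it.

**3. What should they do with the outcome?**

Small, scattered differences need no correction. For a one-sided gap, the first remedy to try is an offset fitted to their own data, though it is unproven and won't establish true thickness. They should adopt it only if it improves predictions for patches excluded from the fit.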